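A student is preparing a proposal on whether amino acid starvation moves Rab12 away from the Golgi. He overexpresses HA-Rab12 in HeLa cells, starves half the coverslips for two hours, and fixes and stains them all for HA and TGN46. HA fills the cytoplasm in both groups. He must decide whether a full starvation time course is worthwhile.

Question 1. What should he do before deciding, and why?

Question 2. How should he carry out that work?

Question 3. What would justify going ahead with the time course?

**Answer 1.** He should briefly permeabilize fresh, unfixed cells with cold digitonin and rinse away the cytosol before adding any fixative. Digitonin opens the cell surface, which is rich in cholesterol, and leaves the Golgi mostly intact. His present images are dominated by free Rab12 that was crosslinked where it lay, so the groups could look alike even if starvation had emptied the Golgi of Rab12. Neither extra detergent after fixation nor a tag on the other end would uncover the difference.

**Answer 2.** He first chills a solution of 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate, together with a 5× batch. Roughly a day after transfection, he takes fed and starved cells through two gentle 1× washes and 5 minutes on ice in 1× buffer with 40 µg/mL digitonin. He washes once in 1×, incubates for 5 minutes in 5× and washes once more in 1×. Fixation follows, using 4% paraformaldehyde for 15 minutes. He then washes with PBS, blocks for 30 minutes in PBS plus 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine, and applies his HA and TGN46 antibodies.

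**Answer 3.** He must first show that extraction works in his hands, because its basis is qualitative and reports from other laboratories are mixed. Under both feeding conditions, the haze should clear relative to unextracted cells, soluble GFP should drain from the cytoplasm, TGN46 should hold its shape and untransfected cells should be HA-negative. He should increase digitonin exposure if GFP remains, decrease it if cells are damaged, and replace 5× with 1× if HA is lost everywhere.

A Golgi signal that is clear in fed cells and reproducibly weaker after starvation would then justify the time course. His claim would concern the extraction-resistant pool alone, since washed-out cells cannot reveal every location of Rab12 or the share that was membrane-bound while they were alive.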